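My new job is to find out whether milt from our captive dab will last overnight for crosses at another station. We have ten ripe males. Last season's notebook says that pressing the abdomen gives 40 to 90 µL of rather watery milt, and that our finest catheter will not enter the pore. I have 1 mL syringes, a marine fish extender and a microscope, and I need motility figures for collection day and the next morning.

Most people would fill a dry syringe, discard the watery portions, measure the rest and then dilute. But pressing these fish probably releases urine too, and I cannot separate it from such small drops. Urine seems to start sperm swimming prematurely by shifting osmolality and pH. Sorting would waste usable cells while the remainder deteriorated.

I want the extender waiting in the syringe. For a low yield of 40 µL, I will load 160 µL, bring it to the tip and note the reading. Every drop goes straight in, urine included, with gentle mixing. Only then will I subtract the preload to get the milt volume, top up to four parts extender per part milt and chill to 4°C.

The support for this comes from motility in Senegalese sole, so I should check it in dab. I will collect both ways from each male, alternating the order, and score triplicates 30 seconds after seawater activation on both days. I will report how many samples still move and the motility among those.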